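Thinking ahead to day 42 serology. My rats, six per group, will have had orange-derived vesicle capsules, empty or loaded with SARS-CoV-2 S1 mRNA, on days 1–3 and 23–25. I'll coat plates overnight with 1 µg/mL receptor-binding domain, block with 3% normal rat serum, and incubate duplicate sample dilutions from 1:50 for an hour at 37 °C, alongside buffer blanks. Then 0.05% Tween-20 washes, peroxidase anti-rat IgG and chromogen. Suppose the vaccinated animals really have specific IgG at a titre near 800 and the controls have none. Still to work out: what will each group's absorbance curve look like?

Both groups will give high, nearly flat curves, probably at or near saturation, and the buffer blanks will be high too. The titre of 800 won't be readable.

The cause is the block. Normal rat serum contains roughly 10 mg/mL IgG, so a 3% solution puts about 300 µg/mL into every well. Some will adsorb to the free plastic and stay through the Tween washes, and the anti-rat IgG conjugate will detect it just as it detects antibody bound to the receptor-binding domain. That signal is independent of the sample, so it won't dilute out. Vaccinated sera might add a little at 1:50 if the reader has any range left.

Could nonspecific sticking or cross-reactive antibodies in the test sera also mimic a response? These would normally add a modest signal at the lowest dilutions, shared by both groups and fading along the series. That is minor beside a plate coated with rat IgG, and it couldn't colour the buffer blanks.

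I'll block with 3% BSA or casein instead, keep rat serum out of the diluents, and confirm that the blanks are low before using the day 42 samples. Controls should then sit near the blank, while the vaccinated curves should start clearly above them at 1:50 and fall to the cutoff around 1:800. Twofold dilutions to 1:6,400 will bracket that.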